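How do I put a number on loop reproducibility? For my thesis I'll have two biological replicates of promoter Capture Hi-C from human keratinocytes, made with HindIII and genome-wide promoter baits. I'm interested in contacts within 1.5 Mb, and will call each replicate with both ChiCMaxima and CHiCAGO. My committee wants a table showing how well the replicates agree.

**Best answer:** Any such number needs a rule for when two detections are the same thing, and your coordinate grid may be finer than your data can support. Sparse sampling can reveal a hill reliably while leaving its top uncertain by several grid steps.

Your steps are HindIII fragments. Counting only identical pairs would turn one recurring loop into two unreplicated calls, and your committee would see worse reproducibility than you have.

Good replicates may agree exactly on less than 10% of ChiCMaxima calls, about a fifth of CHiCAGO calls and up to half of GOTHiC calls. That is no ranking of loop quality. Labs also disagree over which of your two callers reproduces better, so check both under identical rules.

Drop trans and bait-to-bait contacts, call each replicate, and make a histogram of the distance from each call to its closest same-bait counterpart in the other. Use it to choose a matching distance, for which 20 kb is the usual start. Give each caller two columns, exact and within that distance, and state the denominator. The second should be higher. Explain in the legend that it measures recurrence of a contacted region, and cannot show that one particular enhancer was contacted twice.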